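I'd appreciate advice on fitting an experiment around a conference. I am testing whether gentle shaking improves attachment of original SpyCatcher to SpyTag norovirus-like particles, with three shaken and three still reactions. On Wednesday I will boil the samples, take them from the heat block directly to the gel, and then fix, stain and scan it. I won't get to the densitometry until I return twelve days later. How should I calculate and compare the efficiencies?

Most people would measure the two capsid bands in each lane and compare the shifted fractions, and that is the right approach here.

A long delay matters when the boiled samples themselves sit in storage. With original SpyCatcher and these particles, that wait raises apparent coupling, as bench experience has shown, although it lacks published measurements. Your samples go directly from heating to electrophoresis, so they have no storage interval in which to gain conjugate, whatever drives the effect. The only thing waiting twelve days is an image, and its bands are set on Wednesday.

Keep your schedule. When you return, open the scan, subtract the local background, and measure the conjugate and uncoupled tagged capsid bands. Divide the conjugate signal by the sum of the two, leaving the free SpyCatcher band out of the calculation. Compare the mean of the three shaken reactions with the mean of the three still ones, and adopt shaking if the gain clearly exceeds the scatter among replicates.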